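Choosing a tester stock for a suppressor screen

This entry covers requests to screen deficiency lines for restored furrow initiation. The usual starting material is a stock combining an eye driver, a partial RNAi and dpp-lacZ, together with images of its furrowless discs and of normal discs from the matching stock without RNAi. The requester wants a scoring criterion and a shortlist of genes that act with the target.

Establish the phenotype without dpp-lacZ before screening. A reporter tolerated by controls can enhance a knockdown, so hits might merely undo that enhancement.

1. Raise driver-only and knockdown siblings, each with and without the reporter, at one temperature to expose any interaction.
2. Score furrows and the Elav-positive fraction of the eye field, since neither requires lacZ.
3. Look for posterior medial photoreceptors in reporter-free knockdowns. They prove initiation, making progression the trait to screen.
4. Retain the reporter only if severity matches and could still increase, because a maximal defect conceals enhancement.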